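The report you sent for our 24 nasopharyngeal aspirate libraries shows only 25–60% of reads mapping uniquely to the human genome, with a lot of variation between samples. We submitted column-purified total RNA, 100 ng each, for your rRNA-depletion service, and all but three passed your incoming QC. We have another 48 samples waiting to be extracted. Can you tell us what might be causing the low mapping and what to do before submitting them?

The likeliest cause is microbial RNA. Aspirates carry very variable amounts of bacteria, and human rRNA depletion leaves most bacterial rRNA behind. Incoming QC would not reliably catch this, because it measures RNA from any source.

The existing data should settle it. Start with the alignment logs to separate unmapped from multimapped reads, then screen the best and worst few libraries with Kraken2 and SortMeRNA.

- If the missing reads are bacterial rRNA, use combined human and bacterial rRNA depletion. Abundant viral reads would instead call for deeper sequencing.
- If they are multimapping human rRNA, depletion was incomplete. Check whether this tracks with RNA quality or preparation batch, and clean up samples with salt carryover before repeating it.
- If they are adapters or very short inserts, degradation or low effective input is likely. Trim and realign first, then shorten fragmentation for degraded samples.

Also check the intergenic fraction and strand specificity for signs of genomic DNA, which can inflate the measured input and compromise counts even when it maps well. Reads covering both strands of bacterial genomes evenly suggest bacterial DNA, which no-RT 16S qPCR can confirm.

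Hold the remaining 48 at −80°C until those checks are done. Then thaw them into lysis buffer, homogenise thoroughly and include DNase treatment and an extraction blank. Bacterial DNA can survive this, probably inside unbroken cells. If you find it, try vortexing the lysate for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads before a gDNA eliminator column. This is a sputum method and may release more bacterial RNA, so compare split aspirates first. Quantify by fluorometry and check DV200, ideally above 50%, as RIN is hard to interpret in mixed samples.

I would pilot six, including two previous RNAs spanning the mapping range, before committing the rest. If host yield remains poor, exome capture copes well with both bacteria and degradation. Poly(A) selection is cheaper but needs intact RNA, and both sacrifice most microbial information.

Your first 24 may well be usable, with top-up sequencing to roughly 20 million gene-assigned reads each. Changing library chemistry introduces a batch effect, so either remake those libraries or make sure your comparison groups are represented in both batches.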